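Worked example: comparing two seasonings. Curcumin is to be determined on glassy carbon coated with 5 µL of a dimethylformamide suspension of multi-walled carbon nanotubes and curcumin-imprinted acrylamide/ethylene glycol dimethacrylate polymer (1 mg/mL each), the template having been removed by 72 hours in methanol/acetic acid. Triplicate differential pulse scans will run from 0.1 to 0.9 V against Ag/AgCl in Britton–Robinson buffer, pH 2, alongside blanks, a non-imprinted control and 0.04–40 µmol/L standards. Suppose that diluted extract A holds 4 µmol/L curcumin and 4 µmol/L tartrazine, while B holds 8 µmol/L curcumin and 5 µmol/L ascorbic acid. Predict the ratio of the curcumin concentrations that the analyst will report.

The analyst should report an A:B ratio of about 1:2, corresponding to roughly 4 and 8 µmol/L curcumin.

Both concentrations lie well inside the range of the standards, so each peak current can be converted using the calibration curve. Curcumin collects in the imprinted coating, and its phenolic groups oxidise at roughly 0.5–0.7 V against Ag/AgCl in this acidic buffer.

The two extracts contain different electroactive additives, so an interference would not cancel in the ratio. To matter, however, an additive would have to supply appreciable current at the curcumin peak or displace curcumin from the coating. Tartrazine oxidises at around 1 V or above under these conditions, beyond the end of the scan. Ascorbic acid oxidises earlier than curcumin, at roughly 0.2–0.4 V, and differential pulse voltammetry should resolve it as a separate feature.

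Competition for binding is also unlikely to be important. Tartrazine is a charged, sulfonated dye and ascorbic acid is small and very hydrophilic, so neither fits the cavities well. Nor is either in excess: tartrazine is equimolar with curcumin in A, and ascorbic acid is only about 0.6 times the curcumin concentration in B.

The baseline-corrected peaks therefore reflect curcumin in both extracts. Within ordinary measurement scatter, A/B = 4/8 = 0.5, and extract B will be reported as containing twice as much.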